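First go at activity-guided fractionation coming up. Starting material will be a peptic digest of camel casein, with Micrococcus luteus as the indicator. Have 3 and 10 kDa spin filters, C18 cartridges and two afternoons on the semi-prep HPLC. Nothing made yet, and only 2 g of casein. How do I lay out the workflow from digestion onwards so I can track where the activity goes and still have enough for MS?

Two grams is plenty, provided you confirm activity before committing it. Digest 100 mg at 10 mg/mL, pH 2 and 37 °C with 1:100 pepsin by weight, sampling at 0.5, 1, 2 and 4 hours. Stop at pH 7.5, spin, and test twofold dilutions in microplates alongside undigested casein and an enzyme blank. Check the resuspended pellet too. Scale the best condition to 1 g and reserve the rest.

Pass a tenth through the rinsed 10 and 3 kDa filters and assay all three fractions. If activity smears or disappears, skip the filters, since peptides can stick. Load the acidified active material onto C18, staying within cartridge capacity, and elute with 20, 40 and 60% acetonitrile in 0.1% TFA. Test the flow-through too.

On the first HPLC afternoon, run about 5 mg on a 10 mm column at 4 mL/min, using 5 to 60% acetonitrile over 40 minutes. Monitor 214 nm and collect every minute. Leave several days for assays, then rerun the best fraction on a shallower gradient.

Freeze 10% of each fraction for MS, which needs only micrograms. Dry the assay portions thoroughly and include solvent blanks, because acetonitrile and TFA inhibit growth.

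At every step, record total activity as volume multiplied by the highest inhibitory dilution factor. If it drops sharply, recombine the fractions to distinguish peptides acting together from material lost.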